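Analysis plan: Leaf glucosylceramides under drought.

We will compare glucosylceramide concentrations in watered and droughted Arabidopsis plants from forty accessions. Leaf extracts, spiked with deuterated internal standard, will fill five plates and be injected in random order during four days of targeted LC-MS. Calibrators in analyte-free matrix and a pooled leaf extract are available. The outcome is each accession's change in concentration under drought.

Sphingolipid calibration slopes can change between days despite co-eluting labelled standards, and a single curve would pass that change proportionally into the results. We will therefore run one full series per plate, evenly spaced, and fit each independently with 1/concentration weighting. Each extract's concentration will be (area ratio − intercept)/slope, from whichever acceptable series was injected closest in time.

Because stability in leaf extracts is uncertain, we will track slopes and six pool injections per plate. Recalculated pool values must be free of trends and steps, with a coefficient of variation within 25%.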